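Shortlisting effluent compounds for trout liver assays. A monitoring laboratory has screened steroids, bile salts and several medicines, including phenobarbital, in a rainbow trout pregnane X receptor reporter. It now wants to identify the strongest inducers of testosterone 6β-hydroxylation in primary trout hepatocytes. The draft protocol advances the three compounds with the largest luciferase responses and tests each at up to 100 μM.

Revise the shortlist, because reporter height can misrank enzyme induction. In zebrafish hepatocytes, steroids and bile salts can underperform, while phenobarbital can give roughly twice the activity of the stronger reporter agonist androstanol. This happens although fish lack the constitutive androstane receptor. The evidence is limited, and the order in trout needs its own measurement.

1. Keep modest reporter agonists, and use each reporter curve to position a dilution series.

2. Extend phenobarbital to about 3 mM with a viability check. A 100 μM ceiling would miss most of its effect in zebrafish and might do so in trout.

3. Start with 48 hours of exposure, include vehicle wells, and quantify the 6β product separately.

4. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with concentration C, half-maximal concentration EC50 and Hill slope n. Rank the hepatocyte maxima, and list potency separately.

5. If a strong agonist induces weakly, replenish it or measure its loss from the medium. Faster clearance by hepatocytes is a plausible but untested cause.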